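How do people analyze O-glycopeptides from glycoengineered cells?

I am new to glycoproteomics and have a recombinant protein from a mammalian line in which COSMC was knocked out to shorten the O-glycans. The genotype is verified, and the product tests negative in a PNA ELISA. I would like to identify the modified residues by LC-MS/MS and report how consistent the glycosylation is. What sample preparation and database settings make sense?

Most people would start by searching for Tn alone. Add core 1 right away, or you risk exaggerating consistency. COSMC is only the chaperone for the synthase C1GALT1, and its loss can leave low levels of core 1 that MS sees and PNA does not. Not every lab observes this, so check your sample.

Isolate the protein by tag or Jacalin, since VVA selects for Tn. Specify two variable modifications on S/T, HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da), and allow any combination across all sites. Without desialylation, signals at m/z 274.092 or 292.103 call for sialylated forms too (+291.0954 Da per NeuAc).

A convincing core 1 match shows m/z 366.140 and lies 162.0528 Da above its all-Tn counterpart. Core 1 and a separate Tn together weigh the same as galactosylated core 3, so localize by electron-transfer fragmentation and label unsettled sites ambiguous. Finally, look for stray hexose increments, including in intact data, and read intensities as rough guides.

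When core 1 is unacceptable, choose a C1GALT1 knockout and verify what it produces.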